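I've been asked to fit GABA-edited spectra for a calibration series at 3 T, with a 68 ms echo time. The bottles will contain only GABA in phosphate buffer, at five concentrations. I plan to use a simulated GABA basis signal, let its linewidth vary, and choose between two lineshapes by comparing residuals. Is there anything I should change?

I'd distrust that rule in brain spectra. There, with no 3.0 ppm macromolecule component in the basis, GABA can broaden over a neighbouring 3.2 ppm feature and make the poorer model look cleaner. These bottles hold only GABA and buffer, though, so there are no macromolecules to model and no neighbouring signal to absorb. An added macromolecule Gaussian would represent nothing, and the free linewidth simply accommodates each bottle's shim. I'll keep the basis, hold the baseline settings constant, and use the lineshape with the smaller residual for the whole series.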